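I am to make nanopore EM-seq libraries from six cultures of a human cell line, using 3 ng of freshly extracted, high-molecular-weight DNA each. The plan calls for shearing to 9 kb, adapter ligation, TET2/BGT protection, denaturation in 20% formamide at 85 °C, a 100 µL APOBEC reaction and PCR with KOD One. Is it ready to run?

Polymerase stalling at uracil is the obvious worry, but KOD One reads through it. What stops me is that we heat the sample and then count on having everything we started with. Customary temperatures can disable delicate components without visibly changing the bulk. Frozen endosomes, the cell's uptake vesicles, can yield membranes that still bind virus but no longer fuse with it, possibly because they assemble badly.

My DNA could likewise be present but useless, as one break between adapters makes a strand unamplifiable. I'd get little library and many duplicates, and blame the input.

I'll change that step. About 67% formamide at 80 °C gives higher yield and apparently better complexity, probably by sparing long strands. I'll elute the protected DNA in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill at once. The deamination reagents can go straight in, because APOBEC tolerates the resulting 13.4% formamide.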